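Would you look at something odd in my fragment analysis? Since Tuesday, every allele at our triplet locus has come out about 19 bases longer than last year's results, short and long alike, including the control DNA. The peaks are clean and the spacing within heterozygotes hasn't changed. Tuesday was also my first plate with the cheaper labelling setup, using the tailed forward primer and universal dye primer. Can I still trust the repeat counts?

Yes, the repeat counts should be fine once you correct for the tail. It becomes part of the PCR product, so every allele grows by the same amount, and common M13 tails are 18 or 19 bases long. A uniform shift that includes the control and preserves heterozygote spacing is exactly what you should see.

Don't use last year's bins unchanged, though, or you will overcall by about six repeats. To update them:

1. Run the control and four to six previously typed samples, covering short and long alleles, with the new setup. Tuesday's plate may already have enough.
2. Subtract the old size from the new size for each allele, keeping the decimals. The differences should agree to within about half a base.
3. Shift your bins by the average difference, or add it to the flanking length that you subtract before dividing by three.
4. Confirm that the known samples return their original counts, then recall everything since Tuesday.

Use the measured offset rather than the tail's nominal length, because the dye and tail also affect mobility slightly. For the same reason, measure it again if you switch dyes. Save the new bins under a separate name, and compare results across years as repeat counts so that nobody merges the raw sizes by accident. There is no need to repeat the plate.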